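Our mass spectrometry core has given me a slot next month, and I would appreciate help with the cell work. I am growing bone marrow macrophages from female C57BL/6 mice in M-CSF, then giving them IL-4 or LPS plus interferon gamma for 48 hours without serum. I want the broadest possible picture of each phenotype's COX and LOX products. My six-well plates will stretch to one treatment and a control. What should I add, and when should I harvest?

Add sterile-filtered Staphylococcus aureus-conditioned medium and harvest at 3 hours. Many protocols suggest 15 minutes with 2.5 µM A23187, but in your cell type that can give substantially lower COX and 5-, 12- and 15-LOX output, hiding the scarcer mediators.

Ask a biosafety level 2 laboratory for a single batch. They should grow a laboratory strain in brain heart infusion broth for 18 hours at 37 °C with shaking, centrifuge at 3,400 × g for 10 minutes, and filter the supernatant at 0.22 µm.

On the day, switch each well to 1.5 mL PBS containing 1 mM calcium chloride. Add 15 µL filtrate, or uninoculated broth for controls, and incubate at 37 °C. Harvest supernatants into 3 mL ice-cold methanol with deuterated standards. Keep them at −20 °C for over 2 hours before the core centrifuges, acidifies and extracts them on C18.

The supporting data are slim and not every lab sees this benefit, so check viability and protein-normalised induction over broth on your first plate. Even IL-4-treated cells may not be rich in 12/15-LOX products.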